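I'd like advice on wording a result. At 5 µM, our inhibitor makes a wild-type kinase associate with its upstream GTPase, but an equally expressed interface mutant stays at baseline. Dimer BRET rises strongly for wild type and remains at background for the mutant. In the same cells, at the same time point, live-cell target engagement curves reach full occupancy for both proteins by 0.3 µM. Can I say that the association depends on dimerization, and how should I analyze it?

Yes, your data support that reading. A vanished response can mislead when an interface mutation also weakens drug binding, leaving the mutant less occupied at the working dose. Your engagement curves rule this out. Both proteins are saturated in cells well below 5 µM, so any difference in affinity cannot account for the missing association. You have also shown that the mutant fails to dimerize with drug present. There is no need to purify the proteins for an affinity comparison.

Proceed with the ordinary analysis. Within each independent experiment, subtract the vehicle signal from the treated signal for each construct. Compare those drug-induced changes directly between wild type and mutant, and report the difference with a confidence interval. Plot the amplitudes without scaling each construct to its own maximum, and put the expression, engagement and dimer data alongside them.

You could write, "At saturating inhibitor, disrupting the interface abolished both dimerization and GTPase association, supporting a requirement for dimerization." Keep the statement specific to this compound.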